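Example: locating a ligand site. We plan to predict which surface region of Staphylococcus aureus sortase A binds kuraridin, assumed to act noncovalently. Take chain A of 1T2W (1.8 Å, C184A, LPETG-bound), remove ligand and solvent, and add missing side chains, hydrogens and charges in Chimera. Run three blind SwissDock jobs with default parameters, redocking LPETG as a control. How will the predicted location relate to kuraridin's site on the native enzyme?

Blind docking samples the protein surface and ranks poses by how well their shape and chemistry complement it. In sortase A, the main candidate for a largely hydrophobic ligand such as kuraridin is the substrate-binding groove. Its floor is formed by strands of the β-barrel and its walls by surrounding loops, including β6/β7 and β7/β8, with His120, Cys184 and Arg197 at the catalytic end.

The structure has alanine in place of Cys184, so it is reasonable to ask whether this is still the native groove. To change the predicted region, the substitution would have to reshape the pocket or remove an interaction on which binding depends. Replacing cysteine with alanine removes just one sulfur atom, leaving the backbone and the other lining residues in place. Kuraridin has roughly thirty non-hydrogen atoms and would spread its contacts over many residues. The mutant also holds LPETG in the groove, which indicates that the recognition surface is intact. Losing the thiol would be decisive for a ligand that bonds to it, but kuraridin is assumed to bind noncovalently. The substitution might slightly alter a local contact or score, but it is very unlikely to move the ligand to another face of the protein.

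Compare the best-ranked clusters across the three jobs and list the residues that they repeatedly contact. Recovery of LPETG in its crystallographic groove would support the setup's ability to find a binding region, while agreement between jobs would show that the search is reproducible.

The predicted location should therefore apply to native sortase A as well as a prediction made with the cysteine present would. The most likely result is the LPETG-binding groove beside the catalytic residues. If the runs converge there, report it as kuraridin's predicted binding region on the native enzyme, noting that the C184A structure was used.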